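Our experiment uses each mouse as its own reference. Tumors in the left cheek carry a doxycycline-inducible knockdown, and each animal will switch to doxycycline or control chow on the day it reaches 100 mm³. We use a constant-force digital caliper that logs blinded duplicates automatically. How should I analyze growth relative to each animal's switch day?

Any caliper closed around a small cheek tumor also spans muscle, so your trigger can fire with almost no tumor present. Constant force and duplicates only repeat that error.

Trigger the switch from CT instead. Register each head to its mirror image, subtract the healthy side automatically, and start once the excess volume clearly exceeds the detection floor and rescan error. Express growth using scans alone.

Lacking a scanner, randomize chow on one fixed day and compare later absolute volumes, without ratios. The evidence is limited, so test your instrument blind on tumor-free cheeks.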